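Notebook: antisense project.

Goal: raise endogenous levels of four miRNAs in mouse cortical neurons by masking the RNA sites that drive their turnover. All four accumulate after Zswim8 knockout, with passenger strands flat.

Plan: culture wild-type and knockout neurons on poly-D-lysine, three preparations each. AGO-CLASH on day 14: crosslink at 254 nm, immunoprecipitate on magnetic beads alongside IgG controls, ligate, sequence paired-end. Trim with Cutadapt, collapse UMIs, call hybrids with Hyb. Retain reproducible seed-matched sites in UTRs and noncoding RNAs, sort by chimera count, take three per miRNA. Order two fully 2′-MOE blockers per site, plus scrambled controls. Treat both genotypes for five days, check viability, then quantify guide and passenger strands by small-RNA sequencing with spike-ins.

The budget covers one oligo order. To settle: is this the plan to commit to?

Guide accumulation with flat passenger strands argues against increased transcription or processing, so target-directed degradation is a reasonable explanation for all four miRNAs. The chemistry also fits, because fully 2′-MOE oligos mask sites without recruiting RNase H. Toxicity and unrelated effects could mislead, but two blockers per site, viability checks and treated knockouts cover those well. Five days should allow a rapidly degraded miRNA to accumulate.

The larger risk lies in choosing sites by chimera count. That count reflects transcript abundance, occupancy and ligation efficiency, none of which establishes that a site triggers decay, although labs report mixed results on how well counts pick out triggers. Each miRNA may have hundreds of ordinary seed-matched targets and only one or two triggers. Moreover, binding to a trigger in wild-type cells leads to destruction of the very complex you need to capture. Your top three could therefore all be ordinary targets, and masking them would spend the only order without raising the miRNA.

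Your planned libraries already offer a better way to choose. Triggers usually combine a seed match with extensive pairing to the miRNA's 3′ region, separated by a central mismatch or bulge. Their chimeras should also become more prominent when ZSWIM8 is absent. Ordinary targets will gain chimeras too, simply because there is more miRNA, so compare each site's share of that miRNA's chimeras between genotypes. Excluding coding regions is a smaller concern, since translating ribosomes tend to displace AGO there. Redundant triggers could blunt individual blockers, but you can pool oligos afterwards without another purchase.

I would commit with one change before ordering: rank the reproducible sites by trigger-like 3′ pairing together with knockout enrichment, using chimera count only as a minimum evidence threshold. Keep the rest as written. I am fairly confident that the original ranking carries a serious risk of missing the triggers, though less sure that the revised one will find them for all four miRNAs, since some may be rare or pair atypically.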